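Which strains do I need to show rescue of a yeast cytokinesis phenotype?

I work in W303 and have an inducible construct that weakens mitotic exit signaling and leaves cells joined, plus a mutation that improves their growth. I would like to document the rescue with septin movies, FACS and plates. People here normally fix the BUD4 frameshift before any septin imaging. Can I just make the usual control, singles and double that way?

Make that quartet twice, once repaired and once keeping the frameshift, since the repair can alter suppression itself. With DMA2 overexpression, for instance, overactive Tem1 rescues septin removal and growth either way, but rescues division by FACS only in frameshifted cells. Using only repaired strains can hide rescue, and mixing backgrounds across assays can exaggerate it.

Verify your defect in both sets. Within each, ask separately whether septins clear, myosin constricts, 1C returns and colonies grow. Evidence covers few suppressors, and some work despite repair, so let this comparison decide for yours.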